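Dear student,

RNA from sputum can pass through a DNA-removal column and still carry bacterial DNA. The likely reason is that tough bacteria survive a buffer intended for human cells, keeping their DNA away from the column. Breaking them first with ceramic beads lets it do its job.

Similarly, a peptide released by leaky E. coli in a stirred reactor can almost vanish from an assay that begins with acid extraction, probably because membrane vesicles enclose it. Free peptide added as a control is detected perfectly well.

In both cases, a procedure proven on exposed material seems to miss material that is wrapped up. Now consider your proposal.

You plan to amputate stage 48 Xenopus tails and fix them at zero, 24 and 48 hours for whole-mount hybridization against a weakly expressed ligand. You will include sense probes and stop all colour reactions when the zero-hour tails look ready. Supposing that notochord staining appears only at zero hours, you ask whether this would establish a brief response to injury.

It would not. Your fresh stump resembles the free peptide, because the cut exposes its notochord. Within a day, wound epithelium closes that entrance, and the notochord becomes as sheltered as the inside of a bacterium. Even constant expression can then appear to fall, and sense probes cannot reveal that failure.

You cannot smash your samples, since you need their anatomy. Instead, set your conditions using the healed tails. Give them 15 minutes of proteinase K, piloting from 10 µg/mL at room temperature so that the blastema survives. Wash for 10 minutes each time in PBS with 0.2% Tween, and develop for about 24 hours in BM Purple with levamisole, stopping sooner if sense controls darken. This restores detection without making intensities comparable, so confirm any decline by hybridizing on sections.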